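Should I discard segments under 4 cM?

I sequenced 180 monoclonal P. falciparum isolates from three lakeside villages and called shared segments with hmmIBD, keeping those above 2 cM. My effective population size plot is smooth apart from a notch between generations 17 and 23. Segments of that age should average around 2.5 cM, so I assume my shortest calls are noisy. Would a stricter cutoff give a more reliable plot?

Stay at 2 cM. In IBDNe, that notch can come partly from correctly called segments shared by immediate relatives, with ancestors under 1.5 generations back. A stricter cutoff keeps them and makes older estimates less reliable. Taking them out flattens much of the notch in simulations, but real segments come undated. Divide pairwise totals by map length, then rerun while pruning isolates progressively down to about one-quarter sharing. This workaround is unvalidated, can inflate recent estimates, and rests on findings that differ between labs, so try it on a simulated smooth history first.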